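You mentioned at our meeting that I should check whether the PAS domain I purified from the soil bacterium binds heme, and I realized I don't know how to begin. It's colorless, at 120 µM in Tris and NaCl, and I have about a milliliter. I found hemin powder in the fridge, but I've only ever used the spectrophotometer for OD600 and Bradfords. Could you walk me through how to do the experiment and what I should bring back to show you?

Add hemin to your protein and see whether its spectrum changes compared with hemin in buffer.

1. Dissolve about 3 mg hemin in 1 mL of 0.1 M NaOH. Spin, then dilute tenfold in water for roughly 0.5 mM. Keep it dark and use it that day.
2. Choose scan mode, 250 to 700 nm, and blank with buffer in a quartz cuvette.
3. Dilute 80 µL protein to 1 mL (about 10 µM) and scan.
4. Add 10 µL hemin, mix, and scan at 5 and 30 minutes. Repeat with three more additions.
5. Do the same with buffer alone.

Free hemin has a broad peak near 385 nm, while a sharper one around 405 to 420 nm suggests binding. Bring me the overlaid spectra, raw files and concentrations, and tell me about any His tag or imidazole, since both can mimic binding.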